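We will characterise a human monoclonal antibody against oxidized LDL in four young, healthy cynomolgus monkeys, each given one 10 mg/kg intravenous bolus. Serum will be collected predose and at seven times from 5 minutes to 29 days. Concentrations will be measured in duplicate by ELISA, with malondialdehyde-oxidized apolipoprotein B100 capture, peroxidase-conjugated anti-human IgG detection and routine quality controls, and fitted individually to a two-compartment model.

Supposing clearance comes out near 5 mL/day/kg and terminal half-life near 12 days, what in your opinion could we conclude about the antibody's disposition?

Let's see what those numbers imply together. Dividing dose by clearance gives an exposure of about 2,000 µg·day/mL, and clearance times half-life divided by 0.693 gives a terminal volume near 87 mL/kg, about twice plasma volume. We would expect roughly 250 µg/mL at the start and 20 µg/mL at day 29.

Now, an antigen-capture ELISA works most simply when the drug is the only detectable antibody binding the plate. Monkeys can have their own antibodies to malondialdehyde-modified proteins, and anti-human IgG can recognise monkey IgG. A constant background would flatten our tail and lengthen the apparent half-life. To matter, though, it would have to equal several µg/mL of drug. That is unlikely against a high-affinity antibody in well-diluted serum, and each animal's predose sample shows us directly.

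The method also relies on the drug having a free binding arm, and this antigen circulates. Could oxidized LDL mask it? Our antibody runs from roughly 1,700 nM down to 130 nM, whereas oxidized LDL in young, healthy animals should be a small fraction of an LDL pool that is itself only around a micromolar or less. With that likely excess, and dilution favouring dissociation, free and total antibody should be close.

Finally, 29 days covers only about 2.4 half-lives. We would extrapolate roughly a fifth of the area, which limits precision but would not turn a rapidly cleared antibody into a slowly cleared one.

We can conclude that it behaves like a typical human IgG in cynomolgus monkeys, with slow clearance, distribution largely confined to plasma and interstitial fluid, and persistence consistent with normal FcRn recycling. There is no sign of a substantial target-mediated sink at 10 mg/kg. One dose level cannot establish linearity, however, and disposition could differ at lower doses or with a heavy atherosclerotic antigen burden.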